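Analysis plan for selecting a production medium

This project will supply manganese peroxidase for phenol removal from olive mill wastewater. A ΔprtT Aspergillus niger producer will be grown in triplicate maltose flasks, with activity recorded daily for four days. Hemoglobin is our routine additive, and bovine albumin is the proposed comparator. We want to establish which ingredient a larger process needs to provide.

We will add cultures containing autoclaved soy protein (5 g/L) or skim milk (7.5 g/L). These can replace hemoglobin even in ΔprtT hosts, whereas albumin's small effect could wrongly suggest heme deficiency.

The primary outcome will be each protein's blank-corrected gain over unsupplemented medium divided by hemoglobin's gain, matched for day and protein dose. Ratios of roughly one or above will show that added heme is dispensable.

Hemin may give no benefit, but findings differ between groups, so we will test it freshly prepared, both alone and with soy.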